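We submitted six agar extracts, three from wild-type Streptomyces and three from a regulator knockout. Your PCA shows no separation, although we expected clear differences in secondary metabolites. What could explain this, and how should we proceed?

My best bet is that medium components and extraction variability are swamping the few metabolites that differ. PCA follows the largest sources of variance, so overlap with three samples per group does not show that the strains are alike.

I would check these possibilities in order:

- Background may dominate. Remove features less than three to five times a medium blank, if available, then normalise, log transform and inspect individual fold changes. Extracted ion chromatograms of the expected products are the quickest test.
- The cultures may not have been producing. If the wild type lacks those products, sample at days 3, 5 and 7 on two or three media.
- The method may have missed the compounds. If agar plugs are bioactive but extracts are not, compare ethyl acetate with methanol or butanol. If extracts are active, try both ionisation modes.
- The cultures may have varied too much. Scattered replicates with tight pooled QC injections point to growth or extraction, so standardise spore numbers, agar volume and extracted area.

Reanalyse the existing data first. If you need to repeat, use five or six independent cultures per strain, uninoculated agar blanks, an internal standard and randomised injections.

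If both strains clearly make the same products, confirm the deletion by PCR and test target gene expression by RT-qPCR, since the regulator may be inactive under these conditions. If you expect the knockout to mimic starvation, dense lawns may narrow the difference by starving the wild type too. This may not hold for every strain, so check by comparing about 10³ spores per plate with your usual inoculum.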